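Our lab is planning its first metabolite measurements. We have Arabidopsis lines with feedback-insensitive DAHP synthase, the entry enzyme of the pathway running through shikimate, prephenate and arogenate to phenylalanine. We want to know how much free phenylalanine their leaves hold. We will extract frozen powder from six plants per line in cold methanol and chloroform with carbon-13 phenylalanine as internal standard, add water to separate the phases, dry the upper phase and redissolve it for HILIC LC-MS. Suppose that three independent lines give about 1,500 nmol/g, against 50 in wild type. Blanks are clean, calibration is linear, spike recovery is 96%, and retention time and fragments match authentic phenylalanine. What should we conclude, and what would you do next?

The apparent increase is thirtyfold, and the question is whether all the phenylalanine reaching the detector was phenylalanine in the leaf. Clean blanks argue against contamination, the labelled standard corrects for losses and ion suppression, and matching retention and fragments make misidentification unlikely. Three independent lines argue against an insertion effect. Protein breakdown should be slight in frozen powder and cold solvent.

The powder, however, also contains the pathway intermediates. With the entry enzyme deregulated, these may pile up ahead of later steps. It is known that plant arogenate dehydratases can be inhibited by phenylalanine, which makes arogenate a plausible place for a backlog. Both prephenate and arogenate are polar and should follow phenylalanine into the upper phase.

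That phase is unbuffered, contains vacuolar acids, and is then concentrated to dryness and redissolved, possibly in an acidic solvent. As a matter of known chemistry, both intermediates are acid-labile. Prephenate gives phenylpyruvate, which would not be mistaken for the analyte. Arogenate loses carbon dioxide and water to give phenylalanine itself.

Phenylalanine formed this way would pass every stated check. It has the right retention time and fragments, is absent from blanks, and leaves spike recovery untouched. Wild type offers no correction, since it may hold little arogenate, and all three engineered lines would share the same bias. A real increase is likely, but there is a substantial risk that 1,500 nmol/g overstates it, by an amount these data cannot reveal.

The supported conclusion is therefore that the extracts contain about thirty times more phenylalanine, representing the free pool plus any converted arogenate. The next step is to re-extract powder from each line and wild type in cold, mildly alkaline buffered solvent, omit drying, and run promptly on non-acidic HILIC, monitoring arogenate too. A portion of each extract should be deliberately acidified, then neutralised and run alongside. If acid raises phenylalanine as the arogenate peak disappears, the protected value is the one to report. If both portions give about 1,500, the original figure stands.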